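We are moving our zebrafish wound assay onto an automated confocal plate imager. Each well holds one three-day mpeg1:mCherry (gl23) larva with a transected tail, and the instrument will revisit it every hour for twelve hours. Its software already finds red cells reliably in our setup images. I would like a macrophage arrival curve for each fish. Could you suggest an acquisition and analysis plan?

The standard pipeline plots red objects against time, but gl23 also marks some neutrophils. Their influx, peaking near six hours, can make your macrophage curve rise too early and too high, however accurate the segmentation.

Load the plate with larvae that also carry mpx:GFP (i114). Include single-transgene wells for thresholds and bleed-through, and acquire both channels at each slice through the tail, so that cells barely move between colors.

Within a constant wound region, have the software distinguish red-only (R), green-only (G) and uniformly dual-colored cells (D) in single planes. It should split overlapping neighbors and retain red cells with green inclusions in R. Plot R for macrophages and G + D for neutrophils.

Also plot D/(R + G + D). Anticipate about one in seven at six hours, compared with one in fifty for mpeg1:GFP with mpx:mCherry. These are lightly tested guides, so measure every timepoint. Finally, image a few wells rapidly to verify that D cells move faster and straighter than R cells.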